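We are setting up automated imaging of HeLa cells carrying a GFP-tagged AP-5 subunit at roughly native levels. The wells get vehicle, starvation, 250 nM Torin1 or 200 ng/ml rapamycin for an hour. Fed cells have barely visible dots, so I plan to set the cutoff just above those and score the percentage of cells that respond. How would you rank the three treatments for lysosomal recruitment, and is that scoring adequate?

A cutoff above the fed dots would hide what your drugs are likely to do, which is remove those dots. Expect starvation highest, vehicle next and both inhibitors lowest. Starvation frees the lysosome of mTORC1, while the drugs lock it in place, where it may shut out AP-5/SPG11/SPG15. Your scoring would call that loss no response.

Boost the GFP with an antibody until fed dots are countable. Add wells given 100 nM wortmannin for an hour to show the floor, since the complex requires PI3P. Choose a single cutoff that separates fed dots from that floor. Then average dots per cell, zeros included, and express each treatment as a ratio to vehicle within its replicate. There is no dependable fold change to aim for, so measure your own.

Stain mTOR and LAMP1 too, checking that mTOR turns diffuse in starved wells and remains lysosomal in drug wells. Competition itself is unproven. To probe it, ask whether RAPTOR knockdown protects the dots from the inhibitors.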